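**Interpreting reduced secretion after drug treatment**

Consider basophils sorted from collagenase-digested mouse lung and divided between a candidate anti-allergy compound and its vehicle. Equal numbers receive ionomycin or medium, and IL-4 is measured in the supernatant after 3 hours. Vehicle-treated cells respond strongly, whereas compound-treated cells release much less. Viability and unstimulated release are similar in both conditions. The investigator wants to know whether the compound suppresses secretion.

Low output from lung basophils can be deceptive when unsorted digests are stimulated with anti-CD200R3 (Ba13), which may fail where anti-FcεRIα (MAR-1, 1 µg/mL for 3 hours) succeeds. That pattern varies between laboratories and deserves a direct check by anyone using those antibodies.

Here the stimulus is ionomycin, which bypasses surface receptors, and the vehicle wells show that it worked. The usual interpretation therefore stands. Subtract each condition's unstimulated value, compare the net responses across independent preparations, and report a consistent decrease as suppression of ionomycin-induced IL-4 release.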